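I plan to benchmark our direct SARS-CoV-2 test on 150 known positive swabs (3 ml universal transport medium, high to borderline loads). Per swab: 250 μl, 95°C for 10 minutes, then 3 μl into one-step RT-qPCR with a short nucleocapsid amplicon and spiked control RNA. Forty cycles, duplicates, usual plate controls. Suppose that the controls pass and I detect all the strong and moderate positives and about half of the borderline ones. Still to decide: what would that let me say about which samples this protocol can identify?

Start with how much sample reaches the tube. Your 3 μl is a thousandth of the swab eluate, whereas a typical extraction delivers the equivalent of roughly 10 to 20 μl, so you give up about two to three cycles. If reliable detection needs five to ten copies per reaction, you need roughly 2,000 to 3,000 copies per ml before any losses. A borderline sample giving five copies after extraction gives you about one, and random sampling alone then leaves about 37% of wells empty. Missing half of that group is unsurprising.

I would also consider whether ten minutes at 95°C destroys RNA, since the medium contains divalent cations and RNases can act during warming. However, a target of around 100 bases is lost only if a break falls within it. Even one break per 500 bases would leave about 80% of targets intact, and one per 150 would leave half. That costs a cycle or less, against the three- to sevenfold volume penalty. Heat could contribute to borderline misses, but a loss of tens- to hundreds-fold should have removed moderate positives too. Any damage is also part of the protocol you are benchmarking, so it is already included in your result.

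Inhibition is the other candidate, but a few microlitres of this medium is usually tolerated, and your passing spike argues against a large effect. If added after heating, the spike says nothing about heat damage itself.

You could say that the protocol reliably identifies strong and moderate positives in this medium and detects about half of borderline ones, so a negative does not exclude a low load. Report detection against reference Ct, with your rule for discordant duplicates, because overall sensitivity will depend on the mix of loads. These positives alone would not establish specificity or the cause of the misses.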